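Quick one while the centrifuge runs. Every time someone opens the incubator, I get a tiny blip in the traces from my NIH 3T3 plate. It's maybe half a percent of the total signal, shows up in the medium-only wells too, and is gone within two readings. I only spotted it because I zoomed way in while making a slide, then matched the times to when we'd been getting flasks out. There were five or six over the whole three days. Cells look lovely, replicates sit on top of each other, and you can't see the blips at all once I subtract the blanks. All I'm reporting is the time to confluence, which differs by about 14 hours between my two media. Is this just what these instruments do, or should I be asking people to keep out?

Yes, this is normal, and there's no need to keep people out. Opening the door briefly changes the temperature and CO2, which nudges the reading. Your blips appear in medium-only wells and vanish on subtraction, just as that would predict, and five or six brief changes of half a percent won't affect a 14-hour difference in time to confluence.

Use the blank-subtracted traces, apply the same confluence criterion to both media, and carry on with your slide. If anyone asks, they are door-opening transients removed by blank subtraction.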